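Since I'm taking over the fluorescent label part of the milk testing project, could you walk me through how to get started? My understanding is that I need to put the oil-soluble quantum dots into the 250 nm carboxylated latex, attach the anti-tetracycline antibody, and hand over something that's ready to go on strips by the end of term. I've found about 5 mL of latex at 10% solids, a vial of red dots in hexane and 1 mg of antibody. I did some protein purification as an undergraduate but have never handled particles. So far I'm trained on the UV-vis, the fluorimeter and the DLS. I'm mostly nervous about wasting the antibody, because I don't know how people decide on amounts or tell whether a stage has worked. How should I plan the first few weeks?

Leave the antibody alone until you can make bright, stable particles. You have 500 mg of latex, and a coupling trial needs only about 1 mg of that and 20 µg of antibody, so there's room to learn.

- In week one, record the latex's DLS size and the dots' spectra. Practise pelleting (about 15,000 g, 20 minutes) and resuspending by bath sonication.

- In week two, load the dots in a fume hood, assuming they contain cadmium. Precipitate 0.5 mg with ethanol, redissolve in 100 µL chloroform and mix for two hours with 10 mg latex in 1.9 mL butanol. Wash with ethanol, then water. Aim for bright beads, dim washes and little size change. Reduce the chloroform if they clump.

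- Next, check capacity, since dots may block surface carboxyls even if the titrated count holds. Stain loaded and unloaded beads with 3 mM toluidine blue (pH 8, 20 minutes), wash until clear, release in 1% SDS for 30 minutes and read the supernatants at 632 nm. If capacity falls sharply, try fewer dots.

- In week three, rehearse with BSA. Activate 1 mg loaded beads in MES, pH 6, with 0.1 mg fresh EDC and 0.2 mg sulfo-NHS for 15 minutes. Wash, add protein for two hours, block with 1% BSA and recheck DLS.

- In week four, try 10, 20 and 40 µg antibody per mg of loaded beads, free of Tris, glycine and carrier protein.

Order tetracycline-BSA and strip materials now, because strips are the deciding test. The assay is competitive, so choose the lowest antibody loading that gives a clear line in blank milk and fades at your required tetracycline cutoff.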